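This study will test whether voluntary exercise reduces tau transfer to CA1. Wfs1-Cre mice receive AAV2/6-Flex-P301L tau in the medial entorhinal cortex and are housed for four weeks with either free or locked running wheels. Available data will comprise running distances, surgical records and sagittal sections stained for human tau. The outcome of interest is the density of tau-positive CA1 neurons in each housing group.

Housing groups will be compared within injection placement, because Wfs1-Cre alone does not fix tau's destination. At AP −4.85 and ML +3.45 mm, DV −3.3 yields CA1-selective spread, whereas −3.7 yields dentate spread with less CA1 labeling. Deep injections could therefore mimic protection by exercise.

We will target −3.3, classify each injection's center and ventral extent blind to hippocampal staining, and report both subfields' densities and their difference. Dorsal and ventral placements will never be pooled. Because evidence for this shift is limited, a reporter pilot will check both depths first.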